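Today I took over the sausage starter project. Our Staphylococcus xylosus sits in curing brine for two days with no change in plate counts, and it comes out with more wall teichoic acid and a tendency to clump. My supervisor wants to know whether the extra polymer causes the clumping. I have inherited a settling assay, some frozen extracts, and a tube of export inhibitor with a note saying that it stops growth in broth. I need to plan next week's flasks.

That note tells me nothing certain about resting cells in brine. Export inhibition can leave this polymer elevated in serum-incubated S. aureus, so continued clumping might just mean continued accumulation. I will also try the first-step inhibitors tarocin A1 and tunicamycin separately, at doses that preserve plate counts, though neither is guaranteed here. From equal cell numbers I will measure polymer and D-alanine, then compute (inhibitor − broth)/(brine − broth) for whichever rises. Unless that is near zero, I will change the dose or drug before reading anything into the settling assay.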